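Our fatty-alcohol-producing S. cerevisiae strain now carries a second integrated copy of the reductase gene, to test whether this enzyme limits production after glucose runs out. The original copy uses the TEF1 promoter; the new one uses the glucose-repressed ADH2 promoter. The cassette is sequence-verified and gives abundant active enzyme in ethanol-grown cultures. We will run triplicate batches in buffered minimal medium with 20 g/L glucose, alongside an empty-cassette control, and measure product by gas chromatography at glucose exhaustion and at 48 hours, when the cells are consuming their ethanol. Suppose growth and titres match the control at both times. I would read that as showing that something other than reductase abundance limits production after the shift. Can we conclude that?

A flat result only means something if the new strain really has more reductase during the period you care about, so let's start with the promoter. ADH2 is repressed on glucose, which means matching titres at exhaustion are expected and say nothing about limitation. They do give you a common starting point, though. Everything then hangs on how much enzyme the new copy makes between that point and 48 hours, and your only evidence comes from a different kind of culture. Cells grown on ethanol have had several doublings to fill up with reductase. Yours will be coming off glucose, in partly spent minimal medium, with little growth left. I can't assume that one predicts the other.

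That's grounds for doubt, though it doesn't tell us whether the promoter ends up slightly weaker or nearly useless. What answer we have comes from limited experimental evidence rather than from its regulatory logic: in minimal-medium glucose batches, ADH2 can stay at a few percent of its ethanol-grown output, even while the cells consume their own ethanol. Why it does so isn't established. At that level you'd be comparing two strains with almost the same amount of reductase, so equal growth and titres would be expected whatever limits production.

I wouldn't draw the conclusion yet. Save cells from both sampling times and compare reductase activity with the empty-cassette control. A flat titre counts against reductase limitation only if that shows a clear increase in enzyme. Otherwise, move the second copy behind SSA1, whose reporter output tends to build towards a two-day harvest, and try again.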